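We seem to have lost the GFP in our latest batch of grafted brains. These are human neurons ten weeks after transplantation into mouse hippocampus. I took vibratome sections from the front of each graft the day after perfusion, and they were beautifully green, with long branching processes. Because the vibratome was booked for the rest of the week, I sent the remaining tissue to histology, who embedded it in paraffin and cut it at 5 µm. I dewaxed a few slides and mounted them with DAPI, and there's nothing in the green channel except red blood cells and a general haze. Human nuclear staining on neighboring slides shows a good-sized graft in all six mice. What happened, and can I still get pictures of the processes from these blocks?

Paraffin processing almost certainly destroyed the fluorescence. Alcohols, xylene and hot wax denature GFP, but the protein is generally still there, so you have a good chance of recovering the processes with an antibody. The red cells and haze are ordinary autofluorescence.

Dewax slides next to those with confirmed graft, and retrieve in citrate at pH 6 for 20 minutes at about 95°C. Block, then incubate overnight at 4°C with a polyclonal anti-GFP validated for paraffin, starting around 1:500. Use a far-red secondary to avoid the haze, or DAB after a peroxidase block, which shows fine fibers particularly well. Include ungrafted tissue and a slide without primary.

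If staining is weak, try Tris-EDTA at pH 9. Failing that, STEM121 or human-specific NCAM will show graft processes independently of GFP. Mouse primaries may need a mouse-on-mouse block.

The remaining limitation is thickness, as 5 µm sections cut branching neurons into short fragments. Ask histology for 15 to 20 µm sections on charged slides, dried well so they survive retrieval. For whole arbors, your original vibratome sections are the best material, if you kept them.

Next time the vibratome is booked, fixed brains can wait in PBS with 0.02% azide, dark and at 4°C, or go into 30% sucrose for frozen sectioning.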